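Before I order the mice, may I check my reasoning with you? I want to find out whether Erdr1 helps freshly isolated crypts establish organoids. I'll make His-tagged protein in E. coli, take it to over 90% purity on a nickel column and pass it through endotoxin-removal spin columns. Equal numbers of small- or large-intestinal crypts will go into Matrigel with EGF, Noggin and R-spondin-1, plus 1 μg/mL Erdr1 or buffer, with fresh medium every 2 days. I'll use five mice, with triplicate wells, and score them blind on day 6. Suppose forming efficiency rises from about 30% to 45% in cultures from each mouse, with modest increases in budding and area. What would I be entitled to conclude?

Let's put the comparison on the board. Each mouse supplies both arms, with equal crypt numbers and the same growth factors, and each shows a rise from about 30% to 45%. That is half as many organoids again, so we need to ask what in the added preparation could do it.

Endotoxin is the obvious candidate, because the protein comes from E. coli and removal columns leave some behind. To explain our result, that remainder would have to improve crypt establishment substantially. At a rough residual level of 0.1–1 endotoxin unit per microgram, we'd be adding about 0.01–0.1 ng/mL. Intestinal epithelium responds fairly weakly to LPS, and deliberate effects on organoids generally involve far higher doses and are not consistently beneficial. Isolated crypts also carry few immune cells to amplify a trace, and they have just come from a gut full of bacterial products. Endotoxin is therefore an unlikely explanation, and measuring it in the final stock would confirm our estimate.

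What about the other impurities? We have at most about 100 ng/mL of assorted bacterial proteins, so one would need to be a potent growth promoter in an already well-supported culture. That is possible but less likely than activity of the main component. Imidazole and salts are covered if our control matches the final protein buffer. A mock purification would be a useful extra safeguard.

So your reasoning holds. We could conclude that the recombinant Erdr1 preparation at 1 μg/mL improves organoid establishment from fresh crypts, with modest gains in growth and budding, and that Erdr1 itself is most likely responsible. We would not yet know whether it acts through survival or proliferation, whether it acts directly on stem cells, or whether endogenous Erdr1 is needed in the animal. The design answers the question you asked, so go ahead and order the mice.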